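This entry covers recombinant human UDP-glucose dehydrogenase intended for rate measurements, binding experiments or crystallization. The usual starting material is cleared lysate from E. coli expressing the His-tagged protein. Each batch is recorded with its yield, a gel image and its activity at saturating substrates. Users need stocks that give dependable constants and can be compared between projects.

Measurements on conventionally purified enzyme include the effects of a bound host inhibitor, UDP-4-keto-xylose. It survives salt washes, dialysis and gel filtration, producing a lag and inflated Km values while gels and maximal activity look normal.

1. Load cobalt resin and complete the low-imidazole, 1 M NaCl and 10% glycerol washes to clear ordinary contaminants.
2. Apply 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the 260 nm peak passes. This is what releases the inhibitor. Exclude glycerol, because it binds borate and lowers the pH. Ni-NTA should also work, but check the washes for lost protein.
3. Elute with 300 mM imidazole in 50 mM Na/K phosphate, pH 7.8, and dialyze, since imidazole interferes with the spectra.
4. Scan a sample at about 7 mg/mL, boil for one minute to free any nucleotide, cool, spin and scan the supernatant. Using 1 cm absorbances, divide supernatant A262/9,820 by (original A280 − supernatant A280)/50,600. This occupancy should approach zero; otherwise, wash longer.
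5. Confirm that NADH formation starts without a lag, which shows that the enzyme begins in its active state.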